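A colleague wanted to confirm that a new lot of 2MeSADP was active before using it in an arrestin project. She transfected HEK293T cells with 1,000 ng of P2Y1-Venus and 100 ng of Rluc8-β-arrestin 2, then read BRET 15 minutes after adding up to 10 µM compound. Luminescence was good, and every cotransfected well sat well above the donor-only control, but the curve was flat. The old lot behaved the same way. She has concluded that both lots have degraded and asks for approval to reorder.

Hold the order, because intact 2MeSADP can give exactly this result. P2Y1 spends some time in an active state without ligand. When it is heavily expressed, those active receptors gather up arrestin before the assay begins, leaving little for an agonist to recruit. The high signal in her untreated wells is the clue.

She should retest the same lots while lowering receptor expression.

1. Keep Rluc8-β-arrestin 2 at 100 ng per well of a six-well plate. Step P2Y1-Venus down through 1,000, 300, 100, 30, 10, 3 and 1 ng, replacing the missing DNA with empty vector. Retain the donor-only control. The breadth matters more than the exact doses, since merely halving the receptor may leave basal binding saturated.

2. Treat cells from every dose with vehicle, 10 µM 2MeSADP or 10 µM of the inverse agonist MRS2500, and read at 15 minutes.

3. Express each well as Venus emission over luciferase emission. Subtract the donor-only ratio from vehicle for net basal BRET, and subtract vehicle from each treatment for ΔBRET.

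4. Read the three values as a set. A raised baseline that ignores 2MeSADP but drops with MRS2500 means there is too much receptor for an agonist assay. She should adopt the dose where 2MeSADP gives its biggest repeatable rise, probably one with much less receptor plasmid than arrestin plasmid. A weak MRS2500 response there is expected, and her original recipe remains useful for inverse agonist curves.

5. Verify that luciferase output is level and that the baseline declines with receptor dose. Against the acceptor-to-donor expression ratio, specific binding levels off, whereas free Venus gives a weak linear trend.

6. Repeat the baseline with 0.2 U/mL apyrase to test for nucleotides released by the cells. Expect it to persist, although this cannot exclude release right beside the receptor.

She can then judge the lots from full curves at the chosen dose.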